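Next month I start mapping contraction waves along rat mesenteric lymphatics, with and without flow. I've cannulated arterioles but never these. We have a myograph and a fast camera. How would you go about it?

I'd use a pressure myograph with independent inlet and outlet reservoirs, and master no-flow recordings first. The long segments needed for mapping often barely respond to flow, probably because their resistance limits shear. Pilot yours, and if so, add 1 mM L-arginine, the nitric oxide precursor, to the albumin saline in the lines and lumen. Use it for no-flow recordings too, and report responses as arginine-enhanced.

1. Dissect 80 to 150 µm vessels in physiological saline with 0.5% albumin, handling only the surrounding fat. They tear more easily than arterioles. Keep 3 to 4 mm, noting flow direction and valve positions.
2. Cannulate the upstream end first, using resistance-matched pipettes of about 100 µm outer diameter. Exclude bubbles, check for leaks and remove slack.
3. Equilibrate at 3 cmH₂O and 37°C for 45 to 60 minutes. Expect roughly 5 to 15 contractions per minute.
4. Image the whole segment at 100 to 200 frames per second. Waves travel several millimetres to about a centimetre per second.
5. Record five minutes each at inlet/outlet pressures of 3/3, 4/2, 5/1 and 3/3 again, keeping mean pressure constant. With arginine, flow may silence contractions, so try smaller gradients if needed.
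6. Finish in calcium-free saline for passive diameters.

Track diameter every 25 to 50 µm and plot it against position and time. Contraction onsets give each wave's origin, direction and speed. Use onsets because peak timing varies with local mechanics, and watch for passive bulging ahead of the wave.

Cut ends often become pacemakers, so keep segments long and record initiation sites relative to the ties. If onsets are ambiguous, calcium imaging separates activation from passive movement.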